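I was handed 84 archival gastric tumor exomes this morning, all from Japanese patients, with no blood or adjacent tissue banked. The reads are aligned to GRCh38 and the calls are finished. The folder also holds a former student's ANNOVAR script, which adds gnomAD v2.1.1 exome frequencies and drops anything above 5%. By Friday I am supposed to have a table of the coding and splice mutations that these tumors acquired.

The natural first move is to rerun the script, since any big database should measure a 5% allele precisely. But precision only helps with alleles that have an entry. An insertion carried by most people can be missing altogether, and it would top my table.

So the release matters most. Moving to v4 exomes could remove roughly a quarter more variants. That estimate has a narrow basis, so I will annotate identical calls with both releases and compute 100 × (new removed − old removed) / old removed.

I need to normalize the calls first and keep blanks distinct from zeros. Then I will drop anything above 5% in any of current gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Japanese panel, using East Asian frequencies where offered. Frequent survivors get checked against a second local resource.

I could also lose real mutations, so I should inspect quality flags and allele numbers for removals supported only by gnomAD exomes. Finally, I will flag candidates as possibly inherited when over half their carriers have allele fractions of 40–60%. Without normals, Friday's table can only list candidates.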